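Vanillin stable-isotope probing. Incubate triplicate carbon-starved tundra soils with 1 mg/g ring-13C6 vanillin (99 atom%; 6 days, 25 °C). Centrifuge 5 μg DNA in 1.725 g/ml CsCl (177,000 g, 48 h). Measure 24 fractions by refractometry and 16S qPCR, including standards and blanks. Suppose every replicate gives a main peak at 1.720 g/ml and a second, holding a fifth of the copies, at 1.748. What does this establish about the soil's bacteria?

Let's put the two densities on the board and ask whether we could get the second without any label. GC-rich DNA is naturally dense, and no unlabelled incubation is described, so the question is fair. Unlabelled DNA bands at about 1.660 plus 0.098 times its GC fraction. Our main peak at 1.720 then corresponds to about 61% GC, which is ordinary for soil. To reach 1.748 we would need about 90% GC, whereas bacterial genomes top out near 75%, or roughly 1.734 g/ml. The remaining gap is about 0.014 g/ml, well beyond normal refractometry error. A tail of unlabelled DNA could reach those fractions, but it wouldn't form a separate peak holding a fifth of the copies in every replicate.

Now let's try the label. Complete 13C substitution adds about 0.036 g/ml, and six of vanillin's eight carbons are labelled. Growth on the whole molecule would add roughly 0.027, almost exactly our separation of 0.028. We can't extract a precise enrichment, because the consumers' own GC content is unknown, but they must be heavily labelled.

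Could some have acquired the label second-hand? Over six days, some cross-feeding is likely. However, carbon passed along tends to be diluted by unlabelled soil carbon, so a distinct peak this heavy should consist mainly of direct consumers, even though we can't guarantee that for each member.

We can conclude that part of the bacterial community assimilated vanillin's ring carbon and grew on it, making heavily labelled DNA that accounts for about a fifth of the recovered 16S copies at day six. That isn't a fifth of the original cells or species, since the consumers multiplied and copy numbers vary. It demonstrates capacity under this generous dose at 25 °C, without establishing field activity or breakdown of polymeric lignin. To name the organisms, we would sequence the fractions, ideally alongside an unlabelled vanillin gradient.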